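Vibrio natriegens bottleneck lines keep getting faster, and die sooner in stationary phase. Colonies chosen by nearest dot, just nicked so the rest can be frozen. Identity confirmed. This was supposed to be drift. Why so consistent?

The likeliest cause is selection within each colony, made stronger by nicking it. The dot randomises which colony you take, but not which cells. V. natriegens colonies expand quickly, and faster mutants can take over sectors of the rim, so a nick at the edge preferentially samples them. Repeating that in every line gives a consistent direction, and faster growth often comes at the cost of starvation survival.

Instead, resuspend the whole colony in saline medium, mix well, streak from that and freeze the remainder with glycerol. Transfer as early as slow colonies are visible, or lower the temperature to suit your schedule, since smaller colonies allow less selection. Avoid refrigerating plates, as this species survives cold poorly.

First, revive the ancestor and some evolved lines together, with identical precultures, and repeat both assays. This checks for a shift in medium or handling. Time survival from entry into stationary phase and check the pH, since faster cultures may simply starve or acidify sooner.

If the differences hold, sequence several lines. Different mutations in the same genes support selection, whereas identical ones suggest a mixed founder or cross-contamination. To test the nicking itself, run a dozen fresh lines each way. For a drift experiment, I'd restart from the ancestor, because changing the method won't undo existing adaptation.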